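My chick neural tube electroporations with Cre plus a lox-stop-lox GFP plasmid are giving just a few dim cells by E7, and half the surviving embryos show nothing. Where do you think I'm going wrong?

My first suspect is poor DNA delivery, given the blank embryos, made worse by plasmid dilution by E7. A weak promoter or a faulty construct comes next.

To separate these, add a constitutive marker such as CAG-mCherry at 0.5 µg/µl and look after 24 hours. Little red means poor delivery, strong red without green implicates Cre or the reporter, and good green that later fades points to dilution or silencing.

For delivery, use endotoxin-free DNA with the reporter at 1 to 2 µg/µl and Cre at 0.1 to 0.5 µg/µl, plus Fast Green to confirm the lumen fills. At HH12 to 16, start with five 50 ms pulses at 20 to 25 V, with electrodes 4 mm apart. Wet them with saline, pulse immediately after injecting, and look for bubbles to confirm current.

If only green is missing, sequence both plasmids and cotransfect them into HEK293 cells. Use CAG promoters where possible, since CMV tends to fade, and remember that a cell-specific Cre driver may properly label few cells.

If expression fades, harvest earlier or use a piggyBac or Tol2 reporter with its transposase so it integrates. Meanwhile, stain your existing E7 sections with anti-GFP, which often reveals many more cells.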